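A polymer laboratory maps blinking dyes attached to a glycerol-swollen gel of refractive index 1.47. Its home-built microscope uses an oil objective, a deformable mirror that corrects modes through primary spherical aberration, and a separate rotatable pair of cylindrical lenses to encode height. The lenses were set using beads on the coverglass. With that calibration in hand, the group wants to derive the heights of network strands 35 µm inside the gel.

The mirror stops at primary spherical aberration, whereas index mismatch also generates higher orders. A ray at normalized pupil radius ρ, coming from depth d, acquires the path error

W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)],

where ns and ni are the gel and oil indices and NAρ < ns. Subtracting defocus and the corrected modes leaves a residual proportional to d. This residual suppresses ellipticity, whichever element supplies the astigmatism.

Near focus, the spot's width difference is wx − wy ≈ sz. The coverglass slope s₀ therefore returns an apparent height of (s/s₀)z, which is compressed. Substituting the true slope removes the bias, but the error, σz ≈ σ(wx − wy)/|s|, stays inflated. The slope itself must be restored by stronger astigmatism.

Simulate point spread functions containing the residual plus trial lens strengths, and fit them with the laboratory's software. For each depth, choose the strength that reproduces the coverglass curve. Correct with the mirror, rotate the lenses to that strength, and verify z against stage steps scaled for focal shift.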